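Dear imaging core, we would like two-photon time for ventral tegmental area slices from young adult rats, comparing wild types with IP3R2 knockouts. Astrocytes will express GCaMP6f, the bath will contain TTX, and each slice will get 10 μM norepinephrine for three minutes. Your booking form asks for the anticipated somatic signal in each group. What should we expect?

Thanks for the details. Your forecast depends on how completely a function follows one gene when the genome holds others like it. Tissues use different mixtures of related proteins, so a deletion that stops a process in one place may only turn it down in another.

IP3R2 loss largely quiets astrocyte somata in much of the mouse brain, which makes "no signal" a tempting entry. Yet in the mouse ventral tegmental area, stored calcium can still be released, probably by other IP3 receptors. If rats share this, you could mistake real responses for failed knockouts and discard good animals.

As a provisional entry, put large oscillations in nearly all wild-type somata, and a sustained rise about a third as high in most knockout somata. That is an extrapolation from limited mouse evidence. Mouse labs themselves disagree, and some preparations show no obvious wild-type response even at 40 μM. The reason is unknown.

Please therefore use the first session to find out whether your wild-type rats respond, and bring hippocampal slices as a positive control in case they don't. Once that is established, we'll image both genotypes at matched settings, with F0 taken before the drug arrives. Keep every correctly genotyped knockout, however many of its cells light up. We'll compare trace shape, maximum ΔF/F0 and area under the curve during the first minute of the response.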